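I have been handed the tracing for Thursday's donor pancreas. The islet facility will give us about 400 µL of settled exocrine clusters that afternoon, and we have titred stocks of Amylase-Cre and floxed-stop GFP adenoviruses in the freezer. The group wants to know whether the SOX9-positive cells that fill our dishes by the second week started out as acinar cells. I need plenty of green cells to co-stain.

My Cre depends on the amylase promoter, which starts fading once these cells are warm. A night in the incubator would use up the activity I need. Cold keeps them acinar and still allows adenoviral transduction, so I'll give them both viruses, each at 100 infectious units per cell, for the whole night at 4°C in serum-free medium. On Friday I'll wash them and move them to 37°C with serum, then score on Wednesday. I'm hoping for a quarter or so green. Support for this is thin, so I'll transduce one aliquot warm for comparison.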